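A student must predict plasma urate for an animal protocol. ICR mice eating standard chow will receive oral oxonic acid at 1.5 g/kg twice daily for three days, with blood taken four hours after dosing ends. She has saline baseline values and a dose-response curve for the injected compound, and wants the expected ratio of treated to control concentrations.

Reading off the injection curve could predict a severalfold rise where none is detectable. To see why, let urate be produced at rate P and removed by uricase clearance U and other clearance R. Near steady state, C = P/(U + R).

If treatment blocks a fraction f of uricase and multiplies production by a, then:

Treated/control = a(U + R)/[(1 − f)U + R].

Injection data do not supply f four hours after gavage. With a = 1 and modest f, the ratio stays near one, which is the appropriate expectation for her regimen. Adding 1.5 g/kg inosine per dose increases a, yet brings urate to only about 120 µM.

The equation also permits a rise without a precursor. Oral potassium oxonate at 250 mg/kg daily for seven days can produce one in Kunming mice, alongside kidney injury, although the reason for the difference is unsettled.

Because results conflict across laboratories, she should measure the ratio herself. She should pilot saline and inhibitor, adding inosine and combination groups if needed, and divide treated by saline means at one, two, four and eight hours.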